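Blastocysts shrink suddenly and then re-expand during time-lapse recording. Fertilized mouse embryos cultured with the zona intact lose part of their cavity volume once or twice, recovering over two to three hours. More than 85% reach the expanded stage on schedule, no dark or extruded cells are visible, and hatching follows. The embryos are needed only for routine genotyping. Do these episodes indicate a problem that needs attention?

No, this is normal blastocyst behavior, and you can carry on with genotyping. Mouse blastocysts commonly contract when the seal between trophectoderm cells briefly leaks, then refill as the cells pump ions inward and water follows. One or two episodes with recovery in two to three hours, more than 85% expanding on schedule and subsequent hatching all describe a healthy culture. Time-lapse simply reveals events that daily checks miss.

Contractions don't alter the genotype, so there is no need to exclude these embryos or change your medium or imaging. I would only look again if embryos began collapsing repeatedly, stayed collapsed overnight or showed dark cells, or if the expansion rate dropped. In that case, check for drop evaporation and verify the chamber temperature and CO2.

For the genotyping itself, a few habits help:

1. Collect at the expanded or early hatching stage, when there is plenty of DNA and the embryos are still easy to handle. Fully hatched ones stick to plastic and pipettes. An embryo caught mid-contraction is just as usable.
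2. Wash each embryo through three clean drops. If cumulus cells or sperm remain attached, remove the zona briefly with acid Tyrode's so that parental DNA doesn't confuse the result.
3. Transfer each in minimal medium into about 10 µL of PCR-compatible lysis buffer containing proteinase K, watching under the microscope to confirm that it leaves the pipette. Incubate at 55°C for 30 to 60 minutes, then at 95°C for 10 minutes to inactivate the enzyme.
4. Use 2 to 3 µL in a PCR of 35 to 40 cycles, ideally with a short amplicon, and include a sample of the last wash drop as a negative control. Freeze the remaining lysate so you can repeat the reaction or use nested PCR if a band is faint.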